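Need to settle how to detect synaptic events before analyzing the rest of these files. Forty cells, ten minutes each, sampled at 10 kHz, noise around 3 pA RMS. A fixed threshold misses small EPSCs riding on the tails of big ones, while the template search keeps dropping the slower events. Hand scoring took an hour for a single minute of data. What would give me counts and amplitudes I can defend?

I'd use deconvolution detection, available in Stimfit and Easy Electrophysiology. It turns each EPSC into a brief peak at its onset, which separates overlapping events, and it tolerates moderate variation in kinetics.

- Build the template from 30 to 50 isolated events. If slow ones still escape, add a slower template and merge detections within 1 to 2 ms.
- Filter the deconvolved trace and start with a threshold of 4 SD, estimated from a Gaussian fit to its all-points histogram.
- Measure amplitudes on the original trace, filtered at 1 to 2 kHz. For overlaps, subtract the extrapolated decay of the preceding event.
- Validate by inserting simulated fast, slow and overlapping events into quiet stretches, then report recovery and amplitude error. Expect detection to fall off below roughly 9 to 12 pA.
- Estimate false positives from recordings with glutamate receptors blocked, or roughly from inverted traces.

Tune on a few cells, check against your hand-scored minute, then freeze the settings and run all forty blind to condition. Treat cells as the observations, accounting for animal, and confirm that your conclusions hold at 3.5 and 4.5 SD. Compare noise between groups too, since a difference can mimic a frequency change.

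If kinetics vary too much for two templates, try miniML, a trained classifier, with the same validation.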